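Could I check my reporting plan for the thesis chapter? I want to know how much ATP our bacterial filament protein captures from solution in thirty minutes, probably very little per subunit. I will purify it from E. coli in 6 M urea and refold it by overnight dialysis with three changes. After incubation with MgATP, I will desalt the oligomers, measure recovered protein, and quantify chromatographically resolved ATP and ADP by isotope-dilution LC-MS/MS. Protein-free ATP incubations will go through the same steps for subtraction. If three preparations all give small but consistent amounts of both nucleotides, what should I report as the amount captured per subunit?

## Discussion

The measurement itself looks sound. Chromatography separates real ADP from ATP fragmenting in the source, isotope dilution corrects for ion suppression, and measuring recovered protein accounts for oligomers lost on the column. Protein-free incubations estimate free nucleotide passing through desalting. Weakly bound nucleotide may escape there, so the result concerns only what is stably retained.

The harder issue is where that nucleotide came from. The protein first encounters millimolar ATP inside E. coli. Urea at 6 M would usually be expected to release it, but filament proteins can retain resistant oligomers, and nucleotide buried within them could survive purification. Three dialysis changes remove free nucleotide efficiently while doing little to a trapped pool. Desalting then recovers the very assemblies that would contain it, and the protein-free blank cannot reveal it.

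Such carryover might be negligible beside one nucleotide per subunit, but the expected signal is very small. If only one subunit in a hundred kept its original nucleotide, that could account for much of the result. Three preparations could reproduce the same carryover, and ADP could reflect hydrolysis in the cell as readily as during the incubation. Carryover is not certain, but it is plausible enough to prevent assigning these amounts to capture.

As planned, report the blank-corrected ATP and ADP as nucleotide associated with the oligomers per subunit, with the amount captured undetermined and possibly zero. To obtain that amount, run the thirty-minute incubation with ATP carrying a stable isotope label in its adenosine, distinct in mass from the internal standards. This also detects exchange that subtracting untreated protein would miss. Then report blank-corrected labelled ATP plus labelled ADP per recovered subunit as the amount captured and retained.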